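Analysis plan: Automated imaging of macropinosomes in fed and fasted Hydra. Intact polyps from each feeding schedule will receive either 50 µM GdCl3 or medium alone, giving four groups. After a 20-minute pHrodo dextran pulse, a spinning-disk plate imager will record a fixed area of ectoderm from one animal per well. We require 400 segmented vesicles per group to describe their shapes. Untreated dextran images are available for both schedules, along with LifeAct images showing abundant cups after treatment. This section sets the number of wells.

Allocation will rest on the untreated vesicle yield. For each feeding schedule, the number of animals will be 400 divided by the mean number of filled vesicles per untreated animal, rounded up. The matching gadolinium group will receive the same number. A yield of eight, for example, would require 50 treated and 50 untreated wells.

Cup enrichment will not enter this calculation. In intact Hydra, 50 µM GdCl3 markedly increases cups but does not detectably increase filled macropinosomes after a 20-minute pulse. Standing cup number reflects initiation rate multiplied by lifetime, while vesicle production reflects initiation rate multiplied by the fraction that close. Dividing the wells by a k-fold cup increase would therefore be expected to deliver only about 1/k of the target.

The endpoint will be dextran-positive vesicles retained after washing, with LifeAct cups reported separately. Baselines will come from intact animals recorded over the same area on the plate imager. Amputated, threaded body columns will not be used as a reference because their cup baseline is far higher.

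Evidence on uptake is limited to one dose and pulse length and does not exclude a modest effect. Any reduction in wells will require a gain in a cargo pilot for that feeding schedule, comprising at least three independent preparations of about ten animals per condition. Groups will be pulsed in parallel, washed, relaxed in 2% urethane and imaged immediately. Plates will be loaded in small batches because urethane is cytotoxic. The model will treat animals as nested within preparations.

Vesicle yield will be reviewed after the first treated batch. If cups and cargo disagree, we will record actin and dextran together every 15 seconds or so to resolve cups lasting about two minutes, and calculate the fraction that leave a filled vesicle. A pH-insensitive dextran will test whether impaired acidification conceals vesicles. Because gadolinium is a broad-spectrum blocker, no effect will be attributed to a specific channel.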